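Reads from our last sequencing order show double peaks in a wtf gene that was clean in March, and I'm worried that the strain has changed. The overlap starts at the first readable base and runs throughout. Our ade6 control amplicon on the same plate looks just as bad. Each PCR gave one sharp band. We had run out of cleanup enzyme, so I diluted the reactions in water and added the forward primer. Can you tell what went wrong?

Leftover reverse PCR primer is almost certainly the cause. Dilution doesn't remove it, so both ends were sequenced at once, giving overlap from the first base. Your equally bad ade6 control points to the preparation, and nothing here suggests the strain has changed.

1. Clean the remaining PCR products with a spin column or magnetic beads, or gel purify them. None of these needs enzyme.
2. Elute in water and submit with just one primer, at the facility's requested concentrations. Many facilities will also do the cleanup for a small fee.
3. Resend ade6 alongside, and compare the wtf read with March's.

If ade6 comes back clean but wtf stays mixed, suspect a coamplified paralog of similar size, and repeat from a single colony with primers in unique flanking sequence.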